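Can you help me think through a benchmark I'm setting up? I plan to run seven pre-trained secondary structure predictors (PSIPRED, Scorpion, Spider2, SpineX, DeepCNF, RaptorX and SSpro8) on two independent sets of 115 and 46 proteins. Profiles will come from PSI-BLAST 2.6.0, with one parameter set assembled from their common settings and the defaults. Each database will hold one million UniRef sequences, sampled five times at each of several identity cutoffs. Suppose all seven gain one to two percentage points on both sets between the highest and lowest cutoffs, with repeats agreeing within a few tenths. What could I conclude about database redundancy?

My first thought is that one PSI-BLAST setup may give these programs profiles somewhat unlike their training inputs. That could lower their absolute scores or reorder them, but each is being compared with itself under fixed settings. To create the trend, the mismatch would have to vary with cutoff in the same direction for all seven. With common and default settings, I find that unlikely.

I also wonder about the small test sets, since repeat databases say nothing about which proteins were chosen. A few proteins could shift the 46-protein average by a point, but the same gain in a separate set of 115 makes that a poor explanation. The gain also comfortably exceeds database sampling noise.

So I would conclude that, at one million sequences, lower database redundancy gives a modest, reproducible accuracy gain of one to two points across these predictors. Fixing the size rules out sequence count as the cause, and the likely mechanism is that more diverse homologues make more informative profiles. I would state the result for fixed size, because clustering a complete database also shrinks it, which this comparison doesn't test.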